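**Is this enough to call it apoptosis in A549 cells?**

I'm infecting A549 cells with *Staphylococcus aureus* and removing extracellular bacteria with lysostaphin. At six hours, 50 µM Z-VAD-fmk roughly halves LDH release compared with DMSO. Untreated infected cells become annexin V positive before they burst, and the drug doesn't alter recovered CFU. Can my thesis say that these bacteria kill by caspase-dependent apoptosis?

**Best answer:** Not yet. Besides caspases and host off-targets such as cathepsins and calpains, Z-VAD-fmk inhibits staphopain A, a cysteine protease secreted by your bacteria. That enzyme promotes epithelial death with blebbing and annexin V staining. Expect most six-hour lysis to depend on it, so partial inhibition could plausibly give sizeable protection. Equal CFU won't reveal this, since invasion, phagosomal escape and early replication proceed without it.

Here is how to sort it out:

1. Check that your strain secretes staphopain A.
2. Titrate Z-VAD-fmk against the purified enzyme using a fluorogenic substrate, going below and above 50 µM. Include vehicle, no-enzyme and E-64 controls. Expect E-64 to inhibit more strongly.
3. Run the central comparison: drug versus DMSO with wild-type, staphopain A-deficient and complemented strains. Subtract matched uninfected values, then calculate protection = 1 − (drug LDH / vehicle LDH). Protection in the mutant implies another target. Its disappearance could mean direct inhibition or caspases working downstream of the protease.
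4. Keep sampling until the mutant produces enough lysis for that ratio to mean something. Its killing is only delayed and may catch up by ten hours.
5. Knock out caspases to test their role without the drug, and image whether they activate before the membrane ruptures. Late activation happens in staphopain-driven death and doesn't prove causation.

Adding protease to the medium won't replace these infections, because killing needs cytosolic bacteria. E-64d won't settle it either, as its protection is similarly ambiguous.

Direct inhibition is known from purified enzyme, and how much it explains inside cells is unknown. The drug-plus-mutant comparison and knockouts are reasoned controls that have yet to be validated here. Caspases may still contribute.

Until then, write: "Z-VAD-fmk approximately halved LDH release at six hours. Since it inhibits bacterial staphopain A as well as host caspases, this does not establish caspase dependence."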